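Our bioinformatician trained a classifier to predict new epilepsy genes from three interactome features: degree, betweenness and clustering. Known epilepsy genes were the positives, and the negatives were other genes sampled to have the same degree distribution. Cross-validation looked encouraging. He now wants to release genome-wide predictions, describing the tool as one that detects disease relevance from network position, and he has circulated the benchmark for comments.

This benchmark could be passed by a model that merely recognises synaptic and ion transport genes. Epilepsy genes are concentrated in those functions, whose network neighbourhoods can be distinctive even at equal degree. Cross-validation carries the same imbalance into every fold.

The negatives should mirror the positives in function. Using annotated network genes only, tally the positives across a few dozen broad Gene Ontology processes, counting ancestor terms and ignoring electronic or interaction-based annotations. Select the same number of genes with no link to epilepsy or allied disorders. Repeatedly offer a random substitute for a random negative, and take it only if the sum of squared tally differences decreases. Finish at zero or after 100,000 offers, checking that improvement has ceased. Substitution copes with genes belonging to several processes at once.

Make 1,000 independent sets, confirm that they are well balanced and not near copies, then retrain and evaluate with them. Publish that performance beside the result for unmatched negatives. Accuracy may or may not hold up. If it falls to chance, the tool has shown no disease signal beyond functional composition.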